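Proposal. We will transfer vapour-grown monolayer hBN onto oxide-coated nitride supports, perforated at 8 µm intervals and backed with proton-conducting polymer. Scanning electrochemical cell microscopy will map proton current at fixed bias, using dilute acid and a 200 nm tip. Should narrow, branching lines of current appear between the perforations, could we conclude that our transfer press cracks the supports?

Review. This inference requires that current go straight down from the tip. Where a film can buckle above a perforated support, there is another route, through the film and along the buckle to an existing opening.

Wrinkles in your hBN could produce just such branching lines, and you would blame the press for cracks that don't exist. Grain boundaries and pinholes may dominate entry through a grown film, but protons would still need an onward path.

In exfoliated monolayers, wrinkles connected to holes can conduct over intact support, probably because they contain water. The evidence is slight, and extending it to your film is only a suspicion, but it prevents the proposed conclusion. Please add atomic force height and adhesion mapping after polymer coating, including perforations outside each scan. Lines that follow wrinkles to a perforation would support channel transport. Reserve the investigation of cracking for activity that has no such connection.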